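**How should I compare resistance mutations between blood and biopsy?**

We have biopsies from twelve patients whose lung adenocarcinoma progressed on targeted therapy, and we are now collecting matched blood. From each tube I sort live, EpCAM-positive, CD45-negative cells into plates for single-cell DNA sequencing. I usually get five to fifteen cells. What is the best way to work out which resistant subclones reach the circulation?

**Best answer:** Your CD45-negative gate could make a subclone look absent. Some circulating tumor cells carry CD45, possibly from leukocyte vesicles. The share varies widely but can be a third or more, so measure yours.

Separate leukocytes with pooled CD3, CD14, CD16, CD19, CD20 and CD56, omitting any your tumors express. Sort lineage-negative, EpCAM-positive cells, using CD45 in its own channel only to subdivide them. Collect lineage-positive, EpCAM-positive events separately, because tumor cells can also carry CD3, CD14 or CD16. Purity is unproven, so check both added groups by imaging and ideally copy-number profiling before comparing subclones.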